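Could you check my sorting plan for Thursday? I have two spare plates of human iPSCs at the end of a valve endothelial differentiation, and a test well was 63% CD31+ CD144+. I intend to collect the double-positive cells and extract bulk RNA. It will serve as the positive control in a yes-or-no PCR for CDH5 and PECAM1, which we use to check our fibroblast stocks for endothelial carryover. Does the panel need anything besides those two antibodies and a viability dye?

Collect all the live CD31+ CD144+ cells, just as you planned. Your control only has to contain CDH5 and PECAM1 transcripts, and any endothelium supplies both.

Valve differentiations do yield vascular cells alongside endocardial ones, and your gate takes them together. That matters when the RNA is meant to represent valve or endocardial endothelium, because the mixture inflates vascular genes and dilutes endocardial ones. For such work you would collect LEPR+ CLDN5− cells from within the CD144+ gate. Your two targets are shared by both subtypes, so their proportions cannot change a yes-or-no answer. Further splitting would only cost you cells and antibody.

On Thursday, dissociate gently, stain with your existing panel, and bring unstained and single-stain controls. Gate live singlets, collect the double-positive population, and rerun a small aliquot to check the sort. Extract the RNA and confirm that both targets amplify, with no-template and no-reverse-transcriptase controls alongside. Then freeze single-use aliquots labeled as iPSC-derived endothelial RNA.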